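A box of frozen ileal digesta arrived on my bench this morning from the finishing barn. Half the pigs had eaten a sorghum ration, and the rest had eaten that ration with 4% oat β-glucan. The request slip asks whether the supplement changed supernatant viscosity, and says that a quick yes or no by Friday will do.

A quick thaw and reading could give me a false "no," because frozen storage can hide practically all of β-glucan's thickening. I'll measure each supernatant twice at fixed temperature and shear rate: once as thawed, and once after sealing it, heating at 80°C for 10 minutes, mixing and cooling. Heat also thickens controls, so they get the same treatment, and my answer is the gap between the heated groups. I'll send both sets of numbers, explaining that only fresh digesta could confirm how thick the fluid was in the pigs.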